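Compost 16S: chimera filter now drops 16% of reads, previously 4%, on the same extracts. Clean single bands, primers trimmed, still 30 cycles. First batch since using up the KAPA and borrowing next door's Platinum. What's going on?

The enzyme swap is the likeliest cause. Polymerases differ severalfold in chimera formation, and KAPA HiFi tends to be low. Chimeras form when unfinished strands prime on related templates, so they are normal length, hence your clean bands.

Check which Platinum it is, as formulations may differ, and whether you kept the KAPA program, since a short extension would make things worse. For Platinum Taq, try 60 seconds of extension and 25 cycles, diluting the template if it is concentrated.

To confirm, run a few extracts and a mock community with both enzymes and analyse them with identical settings, counting mock chimeras against the known sequences. The simplest fix is to reorder KAPA. Don't substitute on fidelity alone, since even Q5 or Phusion can make many chimeras.

The filtered batch is probably usable for dominant taxa, but filters miss many chimeras, so distrust its richness and rare variants. Enzymes also differ in taxonomic bias, so reamplify with KAPA if you need to compare it directly with earlier batches.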